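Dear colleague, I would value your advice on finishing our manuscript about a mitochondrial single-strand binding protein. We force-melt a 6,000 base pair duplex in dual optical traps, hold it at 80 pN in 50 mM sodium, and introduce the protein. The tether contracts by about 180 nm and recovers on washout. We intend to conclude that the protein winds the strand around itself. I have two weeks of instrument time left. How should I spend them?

Spend them on a tether that contains only one strand. Yours probably retains its loose complement, which the protein could recruit to carry half the force.

Before starting, read x(80) − x(40) from a bare single-strand extension curve in your buffer. It should be near 0.05 nm/nt, or 300 nm for your construct. Partial coupling could thus supply all of your 180 nm with no winding. This assumes a peeled duplex with one taut strand, so it would not apply to base-paired S-DNA.

In the first week, nick one strand at two sites and overstretch to shed the intervening segment. Check that the product has single-strand elasticity, then repeat your measurement at the same force and salt. Use the washout rate koff and binding rate kobs at concentration c to find kon = (kobs − koff)/c and occupancy c/(c + koff/kon). If contraction largely vanishes despite high occupancy, it required the second strand, although bridging would remain an inference.

In the second week, measure that single strand at forces down to about 10 pN, where winding meets less resistance. Base your structural claim on those data.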